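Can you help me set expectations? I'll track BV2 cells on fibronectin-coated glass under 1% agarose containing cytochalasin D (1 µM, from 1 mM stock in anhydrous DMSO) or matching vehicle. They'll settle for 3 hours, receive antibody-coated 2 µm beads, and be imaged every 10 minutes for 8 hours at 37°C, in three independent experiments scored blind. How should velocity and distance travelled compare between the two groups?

I'll start from what moves these cells. BV2 cells crawl by polymerizing actin at the front, and cytochalasin D caps growing filament ends at concentrations well below 1 µM. Confinement can support bleb-driven movement, but that also needs an intact actin cortex, so I wouldn't expect much rescue.

Could the solvent distort the baseline? A thousandfold dilution gives 0.1% DMSO, whereas appreciable motility effects generally need roughly 0.5 to 1% or more. Both groups receive the same amount, so I can dismiss that.

Next I wonder whether the drug arrives late or runs out. A millilitre of gel holds 1 nmol, while a hundred thousand cells contain very roughly 0.04 nmol of actin and far fewer filament ends. Diffusion across the nearest 100 µm takes under a minute, against three hours of settling. The drug should therefore be acting before imaging starts and last all eleven hours, provided any substantial liquid overlay contains it too.

The beads are less mobile. At 2 µm, they are much larger than the gel's pores, roughly a few hundred nanometres, so they need to be introduced beneath the agarose. That matters for bead encounters, but BV2 cells migrate spontaneously, so it wouldn't change the direction of this comparison.

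I expect both velocity and distance travelled to be clearly lower with cytochalasin D. As a rough guide, vehicle cells moving at 0.3 to 1 µm per minute would cover 3 to 10 µm per frame and 150 to 500 µm over eight hours, which your interval should track comfortably. Treated cells should lose their leading edges and mostly wobble in place, probably at less than half the control speed. Centroid jitter will keep their summed distance above zero, and for complete tracks, mean velocity and path length will fall by the same proportion.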